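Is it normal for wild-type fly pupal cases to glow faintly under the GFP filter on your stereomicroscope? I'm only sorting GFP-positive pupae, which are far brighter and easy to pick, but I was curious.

Yes, that's normal. The pupal case is tanned larval cuticle, which autofluoresces under blue light, usually a dull yellowish green. It tends to be more obvious through a long-pass GFP filter than a band-pass one.

Since your positives are far brighter, carry on sorting as you are. If you ever work with a weak line, put a wild-type pupa of the same age alongside and go by the expected expression pattern as well as brightness.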